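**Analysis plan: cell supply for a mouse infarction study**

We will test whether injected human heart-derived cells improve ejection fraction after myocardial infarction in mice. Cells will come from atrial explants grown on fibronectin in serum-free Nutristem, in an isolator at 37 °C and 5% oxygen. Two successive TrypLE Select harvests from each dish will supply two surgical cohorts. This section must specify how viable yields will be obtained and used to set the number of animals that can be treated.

The second cohort depends on regrowth in a dish already treated with enzyme, under serum-free isolator conditions. With refeeding alone, these explants yield normally once and then very little, even though cells can still be emerging. Such counts would leave the cohort short and could be misread as tissue exhaustion.

Immediately after the first collection, every dish will therefore receive 10 µg/mL fibronectin in saline for 30 minutes. This will be replaced with complete serum-free medium, and culture will continue. Recoating gives a robust second harvest.

Why does the yield otherwise collapse? The enzyme probably strips the coating, which the medium does not replenish. Alternatively, another aspect of isolator culture may impair adhesion. Our procedure does not depend on which is right, because fresh fibronectin is appropriate under both explanations.

Viable counts will be recorded separately by donor and harvest. Sparse or aggregated outgrowth will prompt consideration of poor adhesion before any tissue is discarded. We will set the second cohort's size by dividing the measured viable yield from recoated dishes by the dose per mouse.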